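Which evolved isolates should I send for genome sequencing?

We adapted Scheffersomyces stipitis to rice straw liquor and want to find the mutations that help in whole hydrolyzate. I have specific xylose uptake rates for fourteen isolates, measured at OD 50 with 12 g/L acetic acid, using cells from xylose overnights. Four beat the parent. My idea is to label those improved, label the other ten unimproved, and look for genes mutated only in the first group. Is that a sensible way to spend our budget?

Accepted answer: Check the labels before paying for sequencing. Your assay measures cells that were already making their xylose enzymes. In whole hydrolyzate they have to start making them after glucose, with acid present. Some of your ten may excel at exactly that, and your filter would throw away their useful mutations.

Regrow all fourteen and the parent on 50 g/L glucose and, separately, 50 g/L xylose. Spin them down at a matched stage before the sugar is gone, wash without sugar, and repeat your assay straight away, adding a no-acid control. Work out q = xylose drop / (hours × average biomass), from pitching to a shared time when every flask still has xylose. Leave the lag in, since it may be your phenotype.

Now compare each isolate with the parent under each history, and calculate q(glucose-grown)/q(xylose-grown). Group them as better switchers, faster when induced, both, or neither, and sequence representatives. Look at the actual rates too, since a uniformly slow isolate can have a high ratio.

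There isn't much evidence on how often rankings flip, and the mechanism is unknown, so use replicates and test for an isolate × preculture interaction.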